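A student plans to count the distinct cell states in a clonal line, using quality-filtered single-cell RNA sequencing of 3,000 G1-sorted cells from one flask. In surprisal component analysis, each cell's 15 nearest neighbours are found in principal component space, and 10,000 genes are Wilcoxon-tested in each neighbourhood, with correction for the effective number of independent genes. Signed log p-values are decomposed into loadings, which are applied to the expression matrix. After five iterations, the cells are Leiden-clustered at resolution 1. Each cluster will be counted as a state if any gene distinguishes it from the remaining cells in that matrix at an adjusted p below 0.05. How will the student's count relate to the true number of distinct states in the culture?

The same expression matrix is used both to create the clusters and to test them. This matters because a G1-sorted clonal culture probably contains only one or a few discrete states, yet Leiden at resolution 1 will usually divide even a featureless cloud of 3,000 cells into several groups.

Correcting for the number of genes limits chance hits within neighbourhoods, but it does not account for neighbours having been chosen for similar expression. Chance patterns can therefore enter the loadings and be reinforced over five iterations. The final test then compares groups selected to differ, making its p-values too small even after adjustment. With 10,000 genes available and only one hit required, most or all clusters will pass, including arbitrary slices of continuous variation such as progress through G1.

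The count will therefore very likely overestimate the true number, reporting several states even if there is only one. The student should compare cluster separation against single-population simulations run through the entire pipeline, and confirm candidate states in an independent sample.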